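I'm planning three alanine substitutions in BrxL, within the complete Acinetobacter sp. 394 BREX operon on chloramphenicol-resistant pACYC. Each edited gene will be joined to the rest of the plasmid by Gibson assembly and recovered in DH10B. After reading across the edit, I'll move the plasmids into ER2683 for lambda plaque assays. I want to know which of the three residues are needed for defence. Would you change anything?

Yes, skip DH10B. These assemblies can come back from it with inactivating mutations in essentially every clone, erasing roughly hundredfold protection and making a harmless substitution look disabling. Transform each Gibson reaction directly into ER2683, which maintains the active system and yields intact clones, and select on 25 µg/mL chloramphenicol. Sequence the whole plasmid from several colonies per mutant, since a read across the edit misses distant damage. Keep the verified clones in ER2683, and assay only those, in at least three biological replicates beside wild type, empty vector and a brxL deletion.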